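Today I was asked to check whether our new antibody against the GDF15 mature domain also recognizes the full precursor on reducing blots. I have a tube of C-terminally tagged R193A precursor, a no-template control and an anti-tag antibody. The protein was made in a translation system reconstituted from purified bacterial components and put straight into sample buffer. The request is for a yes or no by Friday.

The usual approach is to treat the site mutant as intact precursor, and its weakness is that a host cell may cut the protein somewhere else. R193A resists processing in SW480 yet yields mature-sized protein in Caco-2, perhaps through an untested second motif at residues 209–212. With material from cultured cells, I would scan the whole chain for backup sites and compare medium from vector, wild-type and mutant cultures in each host.

This sample, though, came from purified translation components and went directly into sample buffer. It has never passed through a secretory pathway or met a convertase. Differences between cell lines have no bearing on it, so I can use it as precursor in the ordinary way.

I'll load the protein and the no-template control on duplicate reducing gels, then probe one blot with anti-tag and the other with the new antibody. I'll estimate the size at 0.11 kDa per residue plus the tag, with no glycans. If both antibodies detect that band and the control lacks it, the answer is yes.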